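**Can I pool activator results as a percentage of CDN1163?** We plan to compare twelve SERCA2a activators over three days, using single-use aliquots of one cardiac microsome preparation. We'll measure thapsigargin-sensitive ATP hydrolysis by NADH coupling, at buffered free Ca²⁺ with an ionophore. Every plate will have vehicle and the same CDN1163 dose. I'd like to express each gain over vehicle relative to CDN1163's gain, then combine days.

**Best answer:** Differences between preparations often spoil pooling, but all your aliquots come from one batch.

Scaling to a reference misleads when a second action contributes to its signal. CDN1163 raises that problem in HL-1 caffeine assays, where it increases the peak but also drags half-decay from about 3 s to as long as 50 s, possibly through the Na⁺/Ca²⁺ exchanger. There, you would score against vehicle and check every well's decay.

That distortion requires a Ca²⁺ transient that cells must clear. Your assay has none. The buffer fixes free Ca²⁺, the ionophore prevents gradients from building, and you count only ATP turnover that thapsigargin blocks. Slower extrusion from a cell has no way into that number.

Go ahead and combine the days as planned, reporting ATPase stimulation relative to your stated CDN1163 dose.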